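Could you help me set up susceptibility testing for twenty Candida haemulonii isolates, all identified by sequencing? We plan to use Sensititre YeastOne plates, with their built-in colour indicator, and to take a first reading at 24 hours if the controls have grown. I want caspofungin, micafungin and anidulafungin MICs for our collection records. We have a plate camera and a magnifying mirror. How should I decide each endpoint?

Misidentification is the usual worry with this group of yeasts, but your sequencing takes care of that.

I would think harder about the indicator, because it responds to metabolism, while your question is about multiplication. Cells that a drug has held back can remain chemically active, so any assay that substitutes activity for growth can make a working drug look useless.

Here the activity turns wells pink, and the error would be an inflated MIC that enters your records as resistance. In the related Candida auris, isolates with wild-type FKS1, the drug's target gene, can turn the whole caspofungin row pink although their growth is inhibited. For your species, that is only a suspicion.

The C. auris procedure gives you something to test. Take the first purple or blue caspofungin well if there is one. If the row is pink throughout, disregard colour, examine the well bottoms with the mirror, and record the lowest concentration with about 50% less growth than the drug-free control. Keep micafungin and anidulafungin on colour, where an MIC above 0.25 mg/L raises suspicion of an FKS1 mutation in C. auris.

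Neither that threshold nor the growth endpoint is established for your yeast. Before adopting them, have two blinded readers record both colour and growth, run reference microdilution from the same suspensions, and compare with FKS1 sequences. If the same problem is present, all-pink wild types should show reduced growth and low reference MICs.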